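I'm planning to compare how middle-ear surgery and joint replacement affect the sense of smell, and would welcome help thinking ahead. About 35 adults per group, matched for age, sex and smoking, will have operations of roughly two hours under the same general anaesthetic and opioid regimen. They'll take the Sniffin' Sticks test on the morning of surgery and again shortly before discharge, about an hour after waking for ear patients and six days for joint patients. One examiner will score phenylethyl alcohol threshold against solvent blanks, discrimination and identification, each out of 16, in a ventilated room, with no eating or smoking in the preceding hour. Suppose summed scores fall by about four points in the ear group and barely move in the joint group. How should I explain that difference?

The tempting explanation is that middle-ear surgery impairs smell, since the groups are matched and share an anaesthetic regimen. You might think of the chorda tympani, although that nerve carries taste, and the operation does not touch the olfactory pathway.

Testing at discharge could undo that reading. A modest difference in timing would hardly matter if everyone had recovered, but you are comparing one hour with six days. An hour after waking, residual anaesthetic, opioids, drowsiness and nausea can all reduce performance. Threshold testing needs sustained attention, and discrimination and identification depend on memory, so losing four points out of 48 is quite plausible. The joint patients could have had the same dip and recovered unseen. Better recall of the morning's test would tend to help the ear group, so it would not explain their fall.

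Matching the drugs does not help when only one group is tested while emerging from them, and statistical adjustment cannot separate operation from interval when the intervals do not overlap. Test both groups at the same times after surgery, ideally bringing the ear patients back on day six, and record alertness, nausea and recent opioid doses. A deficit confined to ear patients at that visit would support an effect of their operation.

As planned, the difference cannot be attributed to ear surgery. Its likeliest explanation is that the ear patients were still recovering from anaesthesia.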